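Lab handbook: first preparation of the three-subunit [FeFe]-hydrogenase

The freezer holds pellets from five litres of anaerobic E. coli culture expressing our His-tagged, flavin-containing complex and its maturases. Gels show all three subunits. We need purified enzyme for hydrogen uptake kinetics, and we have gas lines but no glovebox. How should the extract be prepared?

Most people would try B-PER in a sealed tube, but that can yield purifiable protein with tens of times less activity.

1. Saturate buffers with nitrogen and flush samples with argon, which can provide enough protection from oxygen.
2. Include 1 mM DTT and 2 mM FMN, because oxidation and flavin loss may also matter.
3. Sonicate in five-second pulses below 10 °C to limit heat damage.
4. Measure activity per milligram, since evidence across enzymes is thin.
5. Compare buffers with and without fresh dithionite, resin permitting, because some hydrogenases reportedly decay faster without it.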